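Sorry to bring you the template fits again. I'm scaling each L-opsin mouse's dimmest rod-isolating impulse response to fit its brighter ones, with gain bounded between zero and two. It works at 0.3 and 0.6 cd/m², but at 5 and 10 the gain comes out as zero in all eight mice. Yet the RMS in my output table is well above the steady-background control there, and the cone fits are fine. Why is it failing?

Most likely the bright responses are inverted, so the best gain is negative and the fit stops at zero. In L-opsin mice at about 2.5 to 10 cd/m², the rod-isolating impulse response can resemble an inverted cone response of nearly full size. This may not hold everywhere, so check your traces. RMS ignores sign, which is why it still shows a response.

1. Overlay the dim and bright traces with the negated L-opsin response at the same bright level, then refit without bounds. A negative gain with residuals near your control's noise level means a simple inversion, but expect the faster cone shape to match better. Fit rod and cone templates together with signed gains.
2. If the fit stays poor, allow a modest time shift and compression, since rod responses can speed up with light adaptation. Keep shifts below half the waveform's oscillation period, or they can mimic inversion. If that fails too, use a separate bright template built from the other seven mice.
3. A match to the inverted cone template doesn't prove leakage, since a small silencing error is unlikely to give a nearly full-sized response. Rods may drive cones with reversed sign through horizontal cells, though that is unproven. Good cone fits don't exclude leakage, so test it by remeasuring the LED spectra and stepping L-cone contrast a few percent either side of the calculated null. A small leak should pass through zero and reverse, whereas a rod-driven response should persist.

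Report signed gain and peak time alongside RMS, and don't read those zeros as absent responses. Show inverted levels unflipped, separately from your rod amplitude and latency curves. Adding 1, 2 and 3 cd/m² next time should locate the transition.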